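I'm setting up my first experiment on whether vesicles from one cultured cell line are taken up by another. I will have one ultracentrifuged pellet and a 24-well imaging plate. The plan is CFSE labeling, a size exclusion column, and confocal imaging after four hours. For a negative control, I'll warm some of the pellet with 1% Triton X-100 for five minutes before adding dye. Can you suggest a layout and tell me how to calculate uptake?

Use this first plate to find out whether your negative control is negative. When ultracentrifuged 231-Br vesicles get that brief Triton treatment ahead of CFSE and a column, they still dot cells with puncta, and the fluorescence shows no convincing decline. This possibly reflects surviving vesicles or labeled protein aggregates. Your cell line might give the same result, in which case subtracting the control could cancel real signal.

1. Resuspend the pellet and halve it. Give one half Triton and the other a matched buffer treatment, then keep labeling and column handling identical.

2. Make three more samples: buffer, dye without vesicles, and unconditioned medium taken through the entire procedure. These reveal autofluorescence, dye carryover and serum particles. They can all be dim while the Triton sample is bright, so they cannot vouch for it.

3. Reserve some of both vesicle eluates for particle counting, fluorescence measurement and electron microscopy. Give this your greatest attention, because you need evidence that the labeled particles have actually disappeared.

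4. Add equal volumes of the five samples to four wells each. Image with the same settings and calculate mean fluorescence per cell for each well. The replicates matter, as noise could obscure a modest drop.

5. Compare the Triton wells with dye alone. If they are brighter, begin by using more detergent per particle and extending the incubation. I can't promise that will work, so repeat both the eluate measurements and the imaging.

6. Do this again if you later switch dyes, change the purification, or add detergent after labeling.

If the particles are gone and the Triton wells reach the dye-only level, calculate the mock mean minus the Triton mean. If not, you haven't disproved uptake, but you haven't identified the puncta either. In that case, plot all five conditions without subtraction and label the axis "cell-associated CFSE-labeled material."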